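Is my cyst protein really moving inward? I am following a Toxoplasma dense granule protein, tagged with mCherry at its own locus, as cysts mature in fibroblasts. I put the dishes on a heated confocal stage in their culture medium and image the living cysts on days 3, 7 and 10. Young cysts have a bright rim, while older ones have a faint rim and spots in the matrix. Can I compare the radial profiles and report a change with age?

Yes, you can. A fading rim can mislead in fixed, stained cysts, because even 0.01% saponin left in the buffers can strip a membrane protein such as GRA5 from older cysts while mostly sparing young ones. Your cysts are alive in medium and have met no detergent, so that cannot explain your images.

Go ahead with the usual comparison. Take each cyst at its widest plane, subtract background, and compare profiles acquired with matching settings. Report that the distribution of the tagged protein shifts toward the matrix as cysts age.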